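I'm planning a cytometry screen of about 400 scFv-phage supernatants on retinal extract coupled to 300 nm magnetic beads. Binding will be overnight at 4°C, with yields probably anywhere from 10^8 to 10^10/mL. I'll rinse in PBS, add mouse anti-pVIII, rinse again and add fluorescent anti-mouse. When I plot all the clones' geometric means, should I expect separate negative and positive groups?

Best answer: Your inputs span a hundredfold range, and your detection is blind to how a particle came to be on the bead. Negatives form a tight group only when their signal is indifferent to input. If casual adhesion contributes, they spread upwards as loading increases.

With your staining order, nonbinding phage at the top of that range give high background. So expect a smear, with well-grown negatives liable to overlap modest positives. Picking from the bright end would partly be picking for yield.

You can tighten the negatives by skipping the rinse before anti-pVIII. It sounds wrong to let free phage compete for the antibody, but doing so can keep background low throughout your range and still leave binders detectable. Probably they take up the surplus, which then leaves with them.

Pipette the antibody into the overnight mixture at 1 µg/mL, shake for an hour at room temperature, spin down, rinse once and add secondary. This rests on one system and won't guarantee two clean peaks, so first try both orders on scFv-free phage across your range, plus a known binder if available. Screen with whichever gives the least drift and scatter in the controls.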